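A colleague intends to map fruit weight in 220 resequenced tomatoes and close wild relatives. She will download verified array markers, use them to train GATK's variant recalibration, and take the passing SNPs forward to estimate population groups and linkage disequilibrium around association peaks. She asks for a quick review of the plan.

Training on markers as downloaded is standard, but around a tenth can fail hard filters in her own calls. In at least one tomato cohort, cleaning them and slightly raising the prior brings clusters and linkage decay closer to a hard-filtered benchmark, among SNPs whose fate depends on the method.

She should remove markers showing QD < 2, FS > 60, MQ < 40 or SOR > 3, use the survivors as training and truth with a 95% prior, and recalibrate the raw callset. With that amendment, I recommend proceeding.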